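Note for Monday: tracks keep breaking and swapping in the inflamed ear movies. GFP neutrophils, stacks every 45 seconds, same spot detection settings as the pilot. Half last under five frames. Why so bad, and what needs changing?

Most likely 45 seconds is too long. At 10 to 20 µm/min, neutrophils move about a cell diameter per frame, so the tracker confuses crowded neighbors. First I'll replay the spots: correct spots with wrong links mean a linking problem, while blinking or merging means detection.

- For new movies, I'll image every 15 to 20 seconds, trimming the stack to fit.
- For existing ones, I'll try motion prediction, a 20 µm search radius and one-frame gap closing.
- If spots blink or merge, I'll retune the pilot's threshold and diameter on crowded, late frames.
- If the whole field shifts with swelling, I'll register it first.

If swarms remain untrackable, I'll measure cluster growth or transfer labeled neutrophils into unlabeled hosts. I shouldn't simply discard short tracks, since that favors slow cells.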